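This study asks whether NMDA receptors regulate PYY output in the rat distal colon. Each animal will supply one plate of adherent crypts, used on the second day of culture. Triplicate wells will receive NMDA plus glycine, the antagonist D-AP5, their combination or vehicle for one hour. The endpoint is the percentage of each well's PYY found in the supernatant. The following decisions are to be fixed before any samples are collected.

1. We will not remove Mg²⁺ to relieve channel block. Primary crypts may lift off rapidly without it, even in calcium-containing saline, leaving less lysate and a falsely high endpoint. All solutions will start with 1.2 mM MgCl₂.

2. No safe minimum is known, and the concern comes from informal observation. Extra wells will therefore be handled exactly like assay wells, with stimulation at 1.2, 0.6, 0.3 or 0.1 mM. We will use the lowest level that preserves attachment, LDH leakage, resting secretion and the forskolin/IBMX response at their 1.2 mM values. Washes will stay unchanged.

3. If every reduction fails, we will try modest KCl depolarization with KCl-matched controls, treating this as exploratory. GLUTag cells tolerate magnesium withdrawal but are too poor a PYY model to substitute.

4. Marked fields will be photographed before and after each assay, and supernatants spun to clear floating cells. Apparent stimulation alongside crypt loss or falling total PYY will prompt a repeat.

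5. Triplicates will be averaged and treatments compared within rat, in either direction. Finding no effect will be reported as inconclusive about receptor function, because substantial block remains.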